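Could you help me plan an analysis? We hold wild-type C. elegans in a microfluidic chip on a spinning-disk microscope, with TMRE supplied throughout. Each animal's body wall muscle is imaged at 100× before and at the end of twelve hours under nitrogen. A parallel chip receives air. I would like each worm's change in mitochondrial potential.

Dividing final by initial mean fluorescence is standard, but hypoxia adds TMRE-stained protein aggregates, even in wild type. They mainly inflate the final image, so pairing cannot cancel them and depolarization may go unseen.

At both times, subtract background and segment mitochondria permissively, slice by slice. Locate compact, locally bright puncta with fixed settings and erase them, plus a margin of one resolution width. Take the ratio of the surviving pixels' medians and normalize to the air chip. Tally puncta as their own readout. This correction needs validation, so plot uncorrected ratios too.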